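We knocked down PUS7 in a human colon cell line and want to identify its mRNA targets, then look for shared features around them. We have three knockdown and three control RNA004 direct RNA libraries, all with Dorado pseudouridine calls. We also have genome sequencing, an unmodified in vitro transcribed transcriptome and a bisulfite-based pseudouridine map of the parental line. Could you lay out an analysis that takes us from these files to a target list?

Your target list depends on how you score sites before comparing conditions. Do not require U-to-C mismatch or use its loss as the knockdown readout. On RNA004, a fully modified position may miscall in only a few percent of reads while Dorado detects most molecules. Since miscalling varies with context, that filter would both lose targets and skew their apparent shared features.

1. Remove genomic variants. Require 20 valid reads per site in each library compared, counting only reference-matching reads classified as modified or canonical. C calls stay out because they can arise from variants or mismapping.
2. Extract each site's centred reference 9-mer. Find its false-positive rate in your unmodified transcriptome, using identical model and thresholds.
3. In every library, calculate adjusted occupancy = modified/valid − false-positive rate. Keep and rank sites reaching 20% in the control cells. Do not impose this floor on knockdowns, where true targets should fall.
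4. Estimate chance passes by multiplying the binomial probability of reaching your cutoff at the background rate by the number of positions screened. This ignores systematic errors.
5. Mark sites uncertain if coverage is low, the sequence has low complexity or another putative modification lies within five bases. Set aside high-mismatch sites with little Dorado signal for separate testing.
6. Compare adjusted occupancy between conditions, using variation among replicates to judge each decrease. Consistent decreases identify candidate targets. Compare their features with those of similarly covered sites that stay unchanged.
7. Reserve high confidence for passing sites with independent support, such as your bisulfite map. Replicate agreement is insufficient. Overlap with chemical maps can be small, and absence does not prove an artefact.

The evidence rests on a few fully modified contexts, and other labs have had mixed results. Check leading targets with matched modified and unmodified oligonucleotides, including mixtures, before trusting the size of a decrease. Recalibrate if you change models.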